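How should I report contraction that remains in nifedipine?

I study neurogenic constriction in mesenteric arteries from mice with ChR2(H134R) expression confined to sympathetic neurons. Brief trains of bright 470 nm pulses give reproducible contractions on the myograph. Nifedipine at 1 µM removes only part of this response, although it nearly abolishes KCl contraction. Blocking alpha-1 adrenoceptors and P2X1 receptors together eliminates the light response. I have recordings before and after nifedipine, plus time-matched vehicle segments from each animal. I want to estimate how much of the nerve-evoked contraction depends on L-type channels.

Writing off the remaining contraction as a bright-light artifact would discard a real part of sympathetic signaling. Your data support the ordinary before-and-after analysis.

That artifact arises when ChR2 is in the smooth muscle itself. Strong light then apparently admits calcium through the opsin directly into the contracting cells, which can develop almost full force despite L-type block. Long exposures can alkalinize them too. For a channel-block assay in such arteries, you would obtain light-response curves with and without saturating nifedipine and select an intensity where the contraction is fully blockable.

Your opsin is confined to neurons. The muscle has no ChR2 through which calcium or protons could pass, and your receptor antagonists show that it is responding to released transmitter. Noradrenaline can release stored calcium and increase calcium sensitivity, while ATP opens calcium-permeable P2X1 receptors. Some nifedipine-resistant force is therefore expected. Dimming the light until it vanished would just change the nerve stimulus you set out to study.

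Proceed as you would for electrical nerve stimulation.

1. Compare responses with identical intensity, pulse width, frequency, and train length.
2. Subtract the tension just before each train, and use one measure throughout, such as peak force or area under the trace.
3. For each segment, divide the response after treatment by the response before it. Call this ratio R.
4. Calculate the nifedipine-sensitive fraction as 1 − R(nifedipine)/R(vehicle), using segments from the same mouse to allow for rundown.
5. Average replicate segments within each animal, then report the mean and confidence interval across animals.
6. Present the KCl and receptor antagonist controls alongside the estimate, since they establish effective channel block and a neural origin.

Describe the result as the nifedipine-sensitive fraction of neurogenic contraction under your stimulation conditions. Give those conditions in full, because the balance between transmitters varies with the train, and report the remainder as nifedipine-resistant contraction.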